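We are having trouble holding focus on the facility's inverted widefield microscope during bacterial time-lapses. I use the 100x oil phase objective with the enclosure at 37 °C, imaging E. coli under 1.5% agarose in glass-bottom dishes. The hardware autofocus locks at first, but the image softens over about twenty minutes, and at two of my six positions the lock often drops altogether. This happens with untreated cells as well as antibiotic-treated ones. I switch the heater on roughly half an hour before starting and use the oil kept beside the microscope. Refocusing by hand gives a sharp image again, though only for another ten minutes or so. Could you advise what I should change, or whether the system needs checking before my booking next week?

This is most likely thermal drift, as half an hour is too short for the stage and objective to settle. Preheat for at least two to three hours, or overnight if permitted, with the oil inside the enclosure. Let the mounted dish settle for 20 to 30 minutes before setting the autofocus offset, and ask for oil rated for 37 °C, since the bottle there may be for room temperature.

The two failing positions probably have a local problem, such as an oil bubble, thinning oil or a tilted dish. Clean the glass, apply fresh oil, seat the dish firmly, and choose positions close together near the centre, with slower stage moves. Confirm that the glass is No. 1.5.

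If softening persists, suspect a drying pad. The autofocus tracks the glass, so it cannot follow cells that move with the agarose. Seal the dish with a little damp tissue inside.

Before your booking, try a 30 minute test on the fully warmed microscope with beads dried onto a dish. If they stay sharp while cells blur, the pad is responsible. If they drift or the lock still drops, ask the facility to check the autofocus and enclosure temperature. Otherwise, no service should be needed. As a backup, collect three to five planes 0.5 µm apart and keep the sharpest.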